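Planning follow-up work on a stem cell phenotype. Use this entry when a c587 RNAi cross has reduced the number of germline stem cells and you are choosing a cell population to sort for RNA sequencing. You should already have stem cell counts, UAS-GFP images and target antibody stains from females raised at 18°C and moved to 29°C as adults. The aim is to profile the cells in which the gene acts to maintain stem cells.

1. List cap cells as candidates alongside escort and early follicle cells. c587 RNAi can deplete them despite cool rearing and absent GFP, probably through weak or earlier Gal4 activity. Sorting only green cells could discard the responsible population.

2. Identify cap cells by PZ1444 labeling, position and shape, because these do not depend on Gal4.

3. Measure the target under the phenotyping schedule. Divide background-subtracted knockdown intensity by background-subtracted control intensity for each cell type, since starting levels differ. Germ cells that express the target can serve as a staining reference. Cap cells should not.

4. Repeat with an independent hairpin and stain before the shift. Evidence for cap cell depletion is qualitative and limited, and weak hairpins or stable proteins may spare them.

5. If cap cells are depleted, locate the requirement with another driver or cell-specific rescue, validated by staining. Stem cell loss could originate in cap cells, escort cells or both.

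6. Choose the population only then, or collect the candidates separately, so that sequencing includes the relevant cells.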